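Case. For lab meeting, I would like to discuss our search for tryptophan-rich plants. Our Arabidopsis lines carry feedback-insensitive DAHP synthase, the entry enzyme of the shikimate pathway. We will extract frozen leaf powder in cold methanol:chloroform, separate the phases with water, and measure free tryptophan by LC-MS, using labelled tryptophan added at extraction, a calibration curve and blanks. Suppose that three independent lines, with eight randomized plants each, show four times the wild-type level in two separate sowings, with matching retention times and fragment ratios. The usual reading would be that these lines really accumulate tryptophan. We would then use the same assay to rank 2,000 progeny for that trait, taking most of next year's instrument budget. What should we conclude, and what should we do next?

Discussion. The question is whether anything between the leaf and the detector could make ordinary plants look four times richer in tryptophan. In the leaf, a deregulated DAHP synthase sends more carbon towards chorismate, but anthranilate synthase has its own feedback control, so phenylalanine and tyrosine might take most of the surplus. That makes a large tryptophan increase less predictable, but it does not explain away a measured one.

During extraction, protein breakdown could release tryptophan, since proteins hold far more than the free pool does. However, frozen powder going into cold methanol:chloroform gives proteases little opportunity, and the protein precipitates. Free tryptophan then moves mainly into the aqueous phase, and anything lost at the interface or by oxidation is matched by loss of the labelled standard added at the start.

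Other aromatic compounds will enter that phase too, probably in greater amounts in your lines. They could alter ionization, but the coeluting label experiences essentially the same effect. Could one become tryptophan? Indole glucosinolates, which I know Arabidopsis makes in quantity, break down to other indoles and do not regenerate the amino acid. A tryptophan conjugate could fragment in the source and give the right ions, but it would normally elute elsewhere, and your retention times match. A conjugate hydrolysing in the tube would pass that test, but it would have to be both abundant and remarkably fragile, as there is no acid or heating step. Nothing here points to one.

That leaves the plants themselves. An insertion effect is implausible across three independent lines, while randomization and a second sowing make tray position or one stressed batch a poor explanation. The progeny will be ranked for the same trait by the same assay, so the large expense does not depend on an untested proxy.

I would conclude with high confidence that these lines accumulate about four times as much free tryptophan in their leaves under your growth conditions. Go ahead and rank the 2,000 progeny with the assay as it stands.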